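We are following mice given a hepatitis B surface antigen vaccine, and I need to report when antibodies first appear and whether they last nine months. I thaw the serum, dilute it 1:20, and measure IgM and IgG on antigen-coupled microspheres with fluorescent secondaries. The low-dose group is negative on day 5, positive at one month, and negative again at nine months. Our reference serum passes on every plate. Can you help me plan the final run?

Recheck those negatives first. Complement in untreated serum can reduce fluorescence severalfold, even tenfold, erasing faint responses while your reference still passes. Extra dilution may reveal abundant IgG but can miss low-level IgM. Hold aliquots at 56°C for 30 minutes, dilute to 1:20, and run them alongside unheated ones. Treat about 25 unvaccinated sera the same way, using their mean plus three standard deviations as the cutoff for each isotype and treatment. Published experience is mixed, so confirm that heating distinguishes your weak samples better, then apply it to every time point.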